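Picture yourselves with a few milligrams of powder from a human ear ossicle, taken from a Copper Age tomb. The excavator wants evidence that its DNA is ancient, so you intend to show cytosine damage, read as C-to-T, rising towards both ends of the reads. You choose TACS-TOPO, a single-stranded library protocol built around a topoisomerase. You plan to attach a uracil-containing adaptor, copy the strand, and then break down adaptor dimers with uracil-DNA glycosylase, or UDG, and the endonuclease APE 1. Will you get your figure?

You will get half of it. Ancient TACS-TOPO libraries made that way lose their 3′ C-to-T and keep their 5′ C-to-T. Copying beforehand does not prevent this, and yield, insert size and mapping rate give you no warning. The enzymes probably cut at the sample's own uracils too, although an effect of the adaptor on capture or trimming is also possible.

So make two changes together. Leave out both enzymes, and replace the uracil near the first adaptor's 5′ end with a dSpacer, a stable piece of backbone with no base on it. The adaptor should be short, 5′-phosphorylated and purified by HPLC. Your 25 µL ligation gets 1 µL of a 25 µM stock. Copy with Taq. Then set up the PCR with a polymerase that tolerates uracil, and let it sit at 72°C for five minutes before you denature. Sequence, map, and plot the substitutions inward from each end.

Yes, a question at the back?

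“Would you trust that with our only ossicle? What if it doesn't work?”

I would. In ancient TACS-TOPO libraries it preserves damage at both ends, with broadly comparable yield and mapping. Its weakness is that more dimers get through at very low input, so look at a gel before you pay for sequencing. If the 3′ curve still comes out flat, inspect your read trimming, since clipping terminal bases can discard the evidence. Then put an extract you know to be damaged through the same preparation and analysis. If that also lacks the signal, sort out the workflow before judging the burial. And if the gel shows dimers, resist going back to digestion, because you would sacrifice the very thing you came to measure. For this ossicle, order the dSpacer adaptor and leave the two enzymes in the freezer.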